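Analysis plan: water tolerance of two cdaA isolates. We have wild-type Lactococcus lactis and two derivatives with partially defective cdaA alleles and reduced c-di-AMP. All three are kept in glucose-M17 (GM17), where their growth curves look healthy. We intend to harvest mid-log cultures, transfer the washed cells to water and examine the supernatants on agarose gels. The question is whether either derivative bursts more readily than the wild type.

These strains are kept in GM17, and harvesting them from it could hide the defect. Low-c-di-AMP cells grown in GM17 or heart infusion can stay fairly stable in water. Added NaCl also protects them, even after washing, probably because growth conditions set the turgor they carry into the shock. The final cultures will therefore be grown in unsalted glucose-yeast extract broth (GY).

1. We will grow starters in GM17 at 30°C without shaking.
2. We will prepare GY with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter.
3. Each strain will be diluted 1:100 into GY and grown to an OD600 of about 0.5. Additional mutant cultures containing 0.05, 0.1, 0.15 and 0.2 M NaCl will serve only as rescue controls.
4. We will pellet 1.5 mL at 12,000 × g for 3 minutes.
5. Pellets will be washed in 0.1 M K2HPO4 (adjusted to pH 6.5 with phosphoric acid) with 10 mM MgSO4, then in that buffer diluted tenfold, with 1-minute spins.
6. Cells will be resuspended in 100 µL of pure water and, within 1 minute, spun at 17,000 × g for 3 minutes. We will load 20 µL of supernatant.

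We will score a mutant as more fragile if its genomic DNA and rRNA bands are stronger than the wild type's after unsalted growth. Salted cultures should give weaker bands. The gels are qualitative, so we will report neither fold differences nor turgor.

If all lanes are blank, we will check the washes for early lysis and try another medium before calling the strains equally stable. If a mutant cannot grow in GY, every strain will receive the lowest salt concentration that permits its growth. Evidence for the medium effect is narrow, so we will first pilot GY beside GM17 with our own isolates.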